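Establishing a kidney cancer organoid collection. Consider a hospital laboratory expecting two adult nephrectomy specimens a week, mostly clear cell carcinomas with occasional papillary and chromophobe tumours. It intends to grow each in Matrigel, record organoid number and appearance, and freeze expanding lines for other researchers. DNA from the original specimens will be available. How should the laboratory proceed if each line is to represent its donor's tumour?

Prepare a medium with EGF and without R-spondin1 or A83-01, and use it from the day the cells are first plated. Nearly all lines from these three subtypes need EGF to form organoids, but they form without the other two. Normal kidney organoids, by contrast, grow less if either is withheld. A conventional rich medium thus spends money on factors that risk favouring the normal cells present in a surgical sample. Reserve it for cultures of normal kidney.

1. Supplement Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF and 10 µM SB202190. These are customary starting concentrations. Noggin and FGF10 are unnecessary, but retain SB202190, without which some clear cell lines become hollow cysts.

2. Select a region rich in tumour and set part aside for DNA. Confirm a marker in it. In clear cell carcinoma, a VHL mutation or loss of chromosome 3p usually serves. For other subtypes, use a mutation or copy number change found in that specimen.

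3. Digest the remainder in the presence of 10 µM Y-27632. Embed 20,000 cells in each 40 µL dome, keeping the Matrigel above 75%, and continue Y-27632 until day 7.

4. Passage at 1:2 to 1:3 every two to three weeks. Expect about three quarters of donors to yield a line, with the parent tumour's mutations and copy number changes largely preserved.

5. After two or three passages, measure the marker in the culture and compare it with the stored tissue. This step is needed because the reduced medium has not been shown to prevent normal overgrowth in mixed cultures. A matching level shows retention of the tumour rather than purity, since the tissue also contained non-tumour cells.

6. Expand and freeze lines whose marker is maintained. If it has faded, suspect normal overgrowth, withhold the line from distribution, and try first either a fresh start from purer tissue or picking and genotyping individual organoids.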